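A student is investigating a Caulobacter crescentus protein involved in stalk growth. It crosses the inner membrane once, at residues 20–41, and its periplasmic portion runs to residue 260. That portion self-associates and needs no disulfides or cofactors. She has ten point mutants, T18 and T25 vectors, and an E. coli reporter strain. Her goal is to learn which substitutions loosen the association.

**1. What should she clone?**

She should clone approximately residues 40–260, with T18 or T25 at the N-terminus and no signal peptide. Omitting the tail and anchor deliberately leaves the whole periplasmic portion in the cytoplasm. Each substitution goes into both plasmids. Once the wild-type fragment proves much bluer than empty vectors on X-gal, she can score mutants beside it.

**2. Wouldn't the intact protein give a more trustworthy answer?**

It has the right topology, but it can give a strong signal for every mutant, including defective ones. Crowding in the membrane and bridging by host proteins are possible, unproven reasons. A blue intact fusion therefore cannot cancel a pale result from the fragment.

**3. What would make a pale spot convincing?**

An immunoblot should show that both fusions accumulate, since degradation also removes color. Because support for this strategy is narrow, she should also crosslink representative pale and blue variants as intact proteins in cells. If even the wild-type fragment is white, crosslinking becomes her main assay.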